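When you compare interferon-alpha (IFN-α) production across primate species by intracellular staining, it is natural to let the response build for several hours before adding brefeldin A, and to read weak staining as weak production. But the response to inactivated SIV starts early and fades at different rates. In peripheral blood mononuclear cells (PBMCs), IFN-α mRNA is already up several hundredfold at 2 hours in both sooty mangabeys and rhesus macaques. Mangabey levels then fall and return to baseline overnight, while macaque levels peak around 4 hours and remain elevated.

Brefeldin A cannot trap cytokine that has already been secreted. Adding it at 2 to 4 hours detects responding plasmacytoid dendritic cells (pDCs) more sensitively than adding it later in both species, though the evidence is anecdotal. One possible reason is that a late block misses the early burst. Whether this penalizes mangabeys more, or makes their response look absent, isn't established.

A delay of even a few hours between collection and stimulation makes mangabey pDCs much less responsive to SIV, although this evidence is also anecdotal. Both precautions are cheap, so take them by default.

1. Isolate and stimulate PBMCs promptly, matching handling times across species.
2. Add brefeldin A at 10 µg/ml about 2 hours after the stimulus, and stain at 18 hours alongside unstimulated controls.
3. If staining is weak, run an mRNA time course. Strong mRNA shows induction but doesn't prove protein production. Also split draws from several animals per species between immediate and 4-hour-delayed processing, and block each portion at 2, 4 or 8 hours. The precautions are working if they raise staining without raising background.

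With a 2-hour block and 3 µg/ml inactivated SIVmac239, expect about 40% of mangabey pDCs and two-thirds of macaque pDCs to stain, so a species gap remains. Inactivated SIVsmE543.1 gives roughly 20% and 40%, with some mangabeys near 5%. With the same block and 10 µM CL097, a TLR7 agonist, a little over half stain in both species, making it a useful positive control.

The faster mangabey decline holds for bulk PBMC mRNA after inactivated SIVmac239. It isn't established for secreted protein, purified pDCs, live virus, TLR9 ligands or other natural hosts, so check the timing there. Plasma assays and tissue fixed at collection involve neither culture nor brefeldin A, so read those as usual.

If fresh cells lose signal with a late block, keep the early one. If only the processing delay matters, keep your usual block time and prioritize fast handling. Call a species' response deficient only if it stays weak across animals in promptly processed cells at the best block time.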